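Under strong hypo-osmotic shock, the wall-deficient *Chlamydomonas reinhardtii* strains cw15 and CC3395 give no detectable cytosolic Ca²⁺ spikes, whereas about half or more of walled wild-type cells spike. Choosing a wall-deficient strain for its supposedly greater osmosensitivity can therefore hide the response. Salt sensitivity is a misleading guide, because the ranking reverses: cw15 spikes at much lower NaCl concentrations than walled CC1021.

One untested explanation is that contacts between wall and membrane help sense the shock. The mutants could instead have a higher trigger threshold through genetic background or altered physiology. The following procedure works either way.

1. Use walled CC1021 or CC125. Allow for roughly a third to a half of cells not responding.
2. Switch from buffer to deionized water containing 50 µM CaCl₂ at 3 ml/min. To hold Ca²⁺ and pH constant, instead acclimate cells for at least an hour in buffer plus 100 mM sucrose, then switch to sucrose-free 10% buffer, both at 300 µM Ca²⁺ and pH 7.4. Milder shocks, such as withdrawing 50 mM sorbitol, fail even in walled cells.
3. Image dextran-conjugated Oregon Green BAPTA and Texas Red in the cell body at 200-300 ms per frame. Count rises above 3% in the smoothed, baseline-corrected green/red ratio that last more than one frame. This threshold needs a signal-to-noise ratio of at least 10. It has not been compared with others, but it detects these spikes, which average only about 6%.

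If you need another strain, shock about 20 cells each of it and CC1021 for 60 seconds, including buffer-to-buffer controls. If yours spikes well above its control, keep it. If only CC1021 spikes, check your strain's signal-to-noise ratio and dye response, trying 120 mM NaCl in Ca²⁺-containing buffer for wall-deficient cells. If both pass, change to CC1021 or CC125. If either fails, or neither strain spikes, check loading, noise and perfusion before deciding. This comparison detects a poorly responding strain without identifying the cause.

The hypo-osmotic difference is established for these four strains as dye-loaded cells attached to glass and shocked with near-pure water. Do not assume the same ranking for freshly stripped cells, other indicators or other algae.

Wall-deficient cells remain a good choice for glass-bead transformation, gentle organelle isolation and studying contractile vacuole cycling. For salt-induced spikes, use cw15 with 50-120 mM NaCl. For hypo-osmotic spikes, use CC1021 or CC125 with a near-water shock.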